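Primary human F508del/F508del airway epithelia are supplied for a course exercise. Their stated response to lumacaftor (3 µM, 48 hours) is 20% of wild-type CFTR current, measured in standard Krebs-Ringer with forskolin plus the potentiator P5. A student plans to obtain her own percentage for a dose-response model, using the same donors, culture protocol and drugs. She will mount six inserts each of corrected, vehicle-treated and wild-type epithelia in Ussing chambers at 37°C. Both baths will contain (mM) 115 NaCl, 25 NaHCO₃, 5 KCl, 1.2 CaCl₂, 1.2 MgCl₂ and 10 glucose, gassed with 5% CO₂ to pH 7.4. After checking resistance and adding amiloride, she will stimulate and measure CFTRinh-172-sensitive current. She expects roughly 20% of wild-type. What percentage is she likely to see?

The 20% figure should transfer if the cells, drugs and recording conditions match. Donors, culture and drugs do, so any additional effects of lumacaftor, P5 or their solvent are already built into the benchmark. Amiloride removes sodium absorption, the resistance check catches leaky inserts, and vehicle-treated epithelia show the uncorrected current. Six inserts per group should be adequate for a rough percentage.

That leaves the bath. Bicarbonate both buffers and passes through CFTR, but 25 mM with 5% CO₂ is normal for Krebs-Ringer, as are her chloride, calcium and glucose levels. However, standard Krebs-Ringer also contains roughly 1 to 3 mM phosphate, and her recipe has none.

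If phosphate were only a buffer, this would be harmless, because bicarbonate holds the pH. But it is also a transported nutrient. Airway epithelia take it up through sodium-coupled carriers, including SLC34A2, and it feeds the ATP pool on which CFTR phosphorylation and gating depend. Internal stores may cushion a short recording, but phosphate uptake, with its accompanying sodium and charge movement, stops once the phosphate is washed away. Neither normal resistance nor sensitivity to CFTRinh-172 would reveal a resulting loss of CFTR activity.

Dividing by wild-type current would cancel this only if both genotypes were affected proportionally. That is unsafe to assume, since rescued F508del remains unstable and gates poorly, and so is likely to be more sensitive to its cellular conditions than wild-type CFTR. Her model could then attribute a shortcoming of the bath to low lumacaftor efficacy.

With the recipe as written, I would expect less than 20% of wild-type, although the shortfall is unmeasured and its size cannot be calculated from these facts. She should restore phosphate to both baths for all groups, matching the supplier's Krebs-Ringer recipe, after which roughly 20% is a reasonable expectation.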